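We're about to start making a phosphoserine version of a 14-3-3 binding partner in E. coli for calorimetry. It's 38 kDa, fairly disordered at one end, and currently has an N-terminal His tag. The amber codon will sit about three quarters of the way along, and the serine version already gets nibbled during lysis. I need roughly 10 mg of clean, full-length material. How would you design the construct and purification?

I would move the His tag to the C-terminus and put a cleavable Twin-Strep-SUMO tag at the N-terminus. Your current tag would also capture the roughly 28 kDa amber truncation product, whereas selecting for both ends removes that and most clipped forms. Trim any dispensable disorder, keeping at least ten residues either side of the site, and end the gene with TAA.

Use a serB knockout with the phosphoserine machinery, inducing overnight at 18 to 20 °C. Scale from a 250 mL pilot, budgeting for 4 to 6 litres and losing half during purification. If truncation dominates, try an RF1-deficient B95 serB knockout, watching for misincorporation.

Lyse quickly and cold in 50 mM Tris pH 7.5, 500 mM NaCl and 20 mM imidazole, with EDTA-free protease inhibitors, PMSF, 20 mM sodium fluoride and 10 mM beta-glycerophosphate. Run nickel immediately, add 1 mM EDTA to the eluate, then follow with Strep-Tactin, Ulp1 cleavage and size exclusion. If clipping persists and the protein refolds, do the lysis and nickel step in 6 M guanidine.

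Check intact mass and Phos-tag mobility, since unphosphorylated protein distorts the apparent stoichiometry. Shallow anion exchange can often remove it. Make the serine control in the same construct, and dialyse both with the 14-3-3 in one beaker of HEPES, NaCl and 0.5 mM TCEP before calorimetry.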